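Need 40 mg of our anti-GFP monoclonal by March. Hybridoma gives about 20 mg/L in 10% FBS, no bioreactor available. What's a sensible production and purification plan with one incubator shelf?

I'd grow 3 to 4 L in batch culture and purify on protein G. At 70% recovery, that gives 42 to 56 mg. Allow six weeks.

- Check the isotype, secretion and mycoplasma status, and freeze backup vials.
- Expand into ultra-low IgG FBS, stepping down to 5% if tolerated. Ordinary FBS contributes bovine IgG that copurifies and can rival your antibody in amount.
- Run two batches of about 20 T175 flasks at 90 to 100 mL each, seeded at 200,000 cells/mL. Pilot one flask during expansion to confirm the yield.
- Harvest at 7 to 10 days, when viability falls to about 30 to 50%. Spin, filter and adjust to pH 7 to 7.4.
- Load each batch onto a 5 mL protein G column at 2 to 5 mL/min, and wash with PBS. Protein A also works well for IgG2a or IgG2b.
- Elute with 0.1 M glycine, pH 2.7, into one-tenth volume of 1 M Tris, pH 9. Dialyze into PBS, quantify (A280 of 1.4 is 1 mg/mL) and freeze aliquots.

If space is tight, a CELLine flask gives concentrated harvests without extra equipment. Serum-free medium is better if bovine IgG must be absent, but add two to three weeks for adaptation. Keep the flow-through until you have checked it for GFP binding.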